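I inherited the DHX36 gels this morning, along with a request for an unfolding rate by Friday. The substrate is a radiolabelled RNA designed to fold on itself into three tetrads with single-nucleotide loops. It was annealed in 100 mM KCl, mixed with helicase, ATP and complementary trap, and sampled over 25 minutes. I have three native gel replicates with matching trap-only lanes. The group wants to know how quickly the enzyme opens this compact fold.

My first instinct is to fit the duplex band, but what would be feeding it? Potassium can also assemble this RNA into intermolecular quadruplexes, and those give an identical duplex. A fold this stable might sit untouched while they supply all the product. Subtracting the trap-only signal would not fix that.

So I need the whole lane. I expect intramolecular RNA (M) at the bottom, duplex (D) above it and intermolecular RNA (H) highest. I will check against folded RNA alone, a duplex marker and a lithium anneal, which should weaken H.

Then I will divide each band by M + D + H, adding any other RNA to that total, and plot the fractions m, d and h. The number I owe the group comes from U(t) = 1 − m(t)/m(0). If m reproducibly falls more than with trap alone, I can fit m(t) = c + A·exp(−kt) and give the apparent k with the starting abundance.

If only h falls, Friday's answer is no detectable intramolecular unfolding, and I will confirm activity on a two-tetrad RNA.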